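An electrophysiologist naturally assumes that once the bath has been exchanged, a drug will soon act. But in a thick, cool slice of spinal cord, the blocker ZD7288 may need over an hour, probably partly to reach buried cells. Measure after the usual quarter of an hour, and susceptible neurons appear indifferent to it.

A reproductive biologist likewise expects the signal for embryo implantation to work on day four of a mouse's pregnancy. In some mutants with a weak progesterone response it fails then, but succeeds on day five, when the uterus has caught up. Both scientists risk hearing "never" when the answer is "not yet".

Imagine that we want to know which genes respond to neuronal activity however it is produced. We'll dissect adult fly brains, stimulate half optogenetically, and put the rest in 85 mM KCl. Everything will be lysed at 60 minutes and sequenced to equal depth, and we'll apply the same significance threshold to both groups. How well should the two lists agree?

Two treatments share a stopping time that was chosen for just one of them. That looks fair, but it penalises whichever is slower. Our KCl brains are the thick slice, or the late uterus, so expect poor agreement, with some genes labelled specific to light simply because KCl hasn't raised them yet.

The analogy doesn't tell us that KCl is the slow one. That is an observed fact, and its cause is unknown. At an hour it gives mostly stress genes, with hr38 up only about 2.5-fold, and it takes about 90 minutes to reach the marker levels that light gives these brains in 60. Even then, expect the lists to differ substantially. Give each group its own time-matched controls, harvest the optogenetic brains at 60 minutes, and leave the others in KCl until 90.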